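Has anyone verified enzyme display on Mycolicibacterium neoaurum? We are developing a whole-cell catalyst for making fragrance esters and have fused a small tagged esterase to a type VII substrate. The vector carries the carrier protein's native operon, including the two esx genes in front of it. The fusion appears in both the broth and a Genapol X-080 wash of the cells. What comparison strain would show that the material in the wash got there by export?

Most people would mutate the carrier's secretion motif and check that the broth band disappears. The flaw is that a protein can stop being released yet remain fully extractable with Genapol. If you called that remaining band background, you could abandon a working display construct.

Your carrier comes with its own esx pair, so start by removing both genes from the vector. This can eliminate the broth and wash signals without stopping production. Leave the promoter and the fusion's ribosome-binding site, coding region, motif and tag as they are.

For each strain, blot whole cells, broth, wash and washed pellet. Probe a cytoplasmic protein for leakage and a native surface protein for normal export and extraction. The comparison works if the deletion strain clearly contains the fusion but yields none in broth or wash. Extra accumulation inside is unnecessary.

Support comes from only one substrate, so it may not carry over to your fusion or host. If the wash stays positive, test a mutant of the secretion system involved. Confirm display separately by antibody labeling of unpermeabilized cells.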